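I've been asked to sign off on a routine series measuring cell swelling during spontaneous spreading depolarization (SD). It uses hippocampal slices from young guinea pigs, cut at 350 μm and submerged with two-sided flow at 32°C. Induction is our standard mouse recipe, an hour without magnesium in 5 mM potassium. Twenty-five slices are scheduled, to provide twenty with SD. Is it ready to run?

Twenty out of twenty-five assumes an 80% yield, and that figure was inherited from a different animal. A recipe is easy to transfer, but the frequency of what it provokes may not come along, because the tissue has its own say in which event develops.

Here the mouse rate is standing in for a guinea pig rate that I don't know. If it's too high, we'll use every animal and collect mostly bursts, with very little SD swelling to analyse.

I do know how narrowly that 80% applies. It holds for mouse slices with flow above and below, and falls to about 20% with flow only above. Submerged rat slices give next to no SD, even when young and bathed on both sides, although about 75% have seizure-like events. Perhaps a slice of a smaller brain keeps more circuitry. That would bode badly for guinea pigs, but it's unproven and only gives me grounds to check.

So it isn't ready. If the species is negotiable, I'll switch to mice and keep the chamber. Otherwise I'll ask for a pilot across several guinea pigs, recording DC potential in CA3 and light transmission for the whole hour, with mouse slices interleaved. Should only the mice give SD, we'll try a focal potassium trigger and describe the project as a study of evoked SD.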